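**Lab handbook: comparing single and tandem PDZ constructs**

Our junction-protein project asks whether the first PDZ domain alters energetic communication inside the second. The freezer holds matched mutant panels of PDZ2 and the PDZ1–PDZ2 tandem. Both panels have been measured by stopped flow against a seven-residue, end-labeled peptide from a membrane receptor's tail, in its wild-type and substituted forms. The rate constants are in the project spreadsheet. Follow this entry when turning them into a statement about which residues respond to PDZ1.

1. **Repeat the measurements with a natively extended peptide before interpreting any residue.** Use about fifteen residues, the same substitutions and both constructs. A coupling reflects the ligand and dye as well as the protein. Strong distant couplings may be lost with a longer tail, and the two maps may converge, so the spreadsheet alone can exaggerate PDZ1's role.

2. **If material is scarce, repeat the cycles you will discuss and several near-zero controls.** Do not substitute an affinity check or a second peptide position. Couplings can pass both tests and still depend on length.

3. **Inspect the kinetic phases at both lengths.** One peptide may reveal two conformations while the other shows a single phase. Calculate Kd = koff/kon within one conformation and note which, because mismatched rates give a misleading constant.

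4. **Calculate RT ln[(Kp × Kl)/(Kw × Kpl)].** Kw describes the unmutated pair, Kp the protein mutant, Kl the peptide mutant, and Kpl their combination. Write down that negative means extra weakening beyond additivity, since other labs reverse the sign.

5. **Subtract PDZ2 from the tandem for each residue and peptide.** Propagate errors and replicate several whole cycles. Good couplings are uncertain by around 0.1 kcal/mol, so gaps smaller than about 0.2–0.3 kcal/mol carry little weight.

6. **Let the comparison between lengths determine the claim.** A gap found with both supports an effect of PDZ1 across those ligands. A gap found with one belongs to that complex. If only one peptide was tested, name its length and label in the conclusion and make no residue-level claim of rewiring.

7. **To distinguish length from label, relocate the dye or measure unlabeled peptides of both lengths by competition.** Extension also carries the dye away from the protein, so it cannot by itself show that either map is the true one. Evidence on length effects is limited, and step 1 is how we learn their size and direction for our protein.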